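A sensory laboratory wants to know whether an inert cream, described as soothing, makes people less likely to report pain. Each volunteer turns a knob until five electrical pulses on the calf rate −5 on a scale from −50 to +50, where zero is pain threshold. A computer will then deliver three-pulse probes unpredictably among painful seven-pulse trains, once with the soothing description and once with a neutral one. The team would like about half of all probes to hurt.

Question 1: With fewer pulses and a target below threshold, will the probes rarely hurt?

Answer: They may well hurt most of the time. Shortening a train reduces temporal summation, but losing control and predictability, with painful trains nearby, can more than cancel both reductions. An overshoot of only a few rating points can make roughly three quarters of responses painful.

Question 2: How should the team choose the final probe?

Answer: They should pilot the actual computer-run sequence, calculate the fraction of probes rated above zero under each description, and average the two. If that is well over half, they can try two pulses or a −10 target, checking that the long train still hurts. These adjustments are untested, and the bias may differ outside conditioning tasks, so another pilot is needed. The placebo effect is each person's difference between descriptions.

Question 3: If volunteers reset the knob higher every block, has habituation solved the problem?

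Answer: No, because each reset is again made under their own control. Ratings can increase while currents suggest growing tolerance. The team should recalibrate for drift, log current, mean rating and fraction painful by block, and suspect overcorrection when current and ratings climb together.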